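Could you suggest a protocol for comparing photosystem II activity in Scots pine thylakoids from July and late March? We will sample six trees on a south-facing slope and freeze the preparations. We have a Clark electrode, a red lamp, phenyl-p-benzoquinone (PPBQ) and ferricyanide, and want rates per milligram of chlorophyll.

You'll be inferring production from accumulation. That fails whenever the sample also consumes the product, and if consumption differs between groups, it masquerades as a difference in production.

Pine thylakoids take up oxygen when lit, especially after cold acclimation, and your acceptors won't prevent it. In air-saturated buffer, July traces can turn down after half a minute and March traces run negative, exaggerating the seasonal loss. Dark subtraction misses this entirely.

Start every assay without oxygen. Close the chamber on buffer containing 250 µM PPBQ and 500 µM ferricyanide, and bubble nitrogen until the signal reaches zero. Add thylakoids in darkness and continue for about 8–10 seconds, back to zero, because the sample carries oxygen in. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Report the early linear slope and the one-minute yield, both as net values.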